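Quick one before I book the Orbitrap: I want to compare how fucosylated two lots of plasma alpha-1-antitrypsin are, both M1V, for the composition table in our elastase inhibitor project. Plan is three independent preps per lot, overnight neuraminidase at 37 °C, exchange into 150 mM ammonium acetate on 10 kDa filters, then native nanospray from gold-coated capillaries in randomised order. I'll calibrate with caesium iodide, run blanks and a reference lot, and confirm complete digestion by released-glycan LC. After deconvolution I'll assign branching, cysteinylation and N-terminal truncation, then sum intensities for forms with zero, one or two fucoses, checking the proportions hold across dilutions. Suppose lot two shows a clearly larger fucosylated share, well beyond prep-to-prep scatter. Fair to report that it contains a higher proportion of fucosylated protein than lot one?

An intact mass tells us composition only when different modifications have distinguishable masses, so we should do the arithmetic for this protein. Fucose adds 146 Da, and two add 292 Da, almost exactly the 291 Da of one sialic acid. That would be a serious ambiguity in untreated plasma antitrypsin, but neuraminidase removes it, and released-glycan LC confirms that digestion finished.

Next comes the backbone. The common alanine and valine variants differ by 28 Da, which together with cysteinylation at 119 Da gives 147 Da and could mimic fucose. Both lots are M1V, so that coincidence is unavailable. An extra antenna adds 365 Da, and losing the first five residues removes about 526 Da, and both are being assigned. Two antennae match five fucoses, but that is well outside the range expected here. Glycation at 162 Da sits 16 Da from fucose, which a well-desolvated Orbitrap spectrum of a roughly 50 kDa protein should separate.

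Can we treat intensity as abundance? For small glycopeptides, the sugar can alter the response considerably. Here we are adding one small neutral sugar to a folded protein that dominates the ionisation, after removing the variable acidic groups. Any remaining bias should be small and similar between lots. Gentle native conditions make fucose loss unlikely, while the dilution series and reference lot address concentration effects and drift. The 10 kDa filter should retain all these glycoforms alike.

Finally, does the measurement match the claim? Antitrypsin has three glycosylation sites, so the share of fucosylated glycans differs from the share of fucosylated molecules. Intact analysis counts the molecules, which is what we want. It does not locate the fucose or distinguish core from antennary attachment, but the statement needs neither.

I would go ahead as planned. Given a difference well beyond preparation scatter, I am confident that the risk of an artefact is low, and it is fair to report that lot two contains a higher proportion of fucosylated protein than lot one.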